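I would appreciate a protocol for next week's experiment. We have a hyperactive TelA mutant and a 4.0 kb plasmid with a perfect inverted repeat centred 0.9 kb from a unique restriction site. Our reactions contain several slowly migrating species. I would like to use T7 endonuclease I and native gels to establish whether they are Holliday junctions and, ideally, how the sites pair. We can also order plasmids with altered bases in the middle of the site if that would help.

Plan around main products of 0.9 and 3.1 kb. The conventional picture of two opposing cuts predicts fragments with two arms each. Your type of junction instead yields mostly lone arms, as if all four strands had been cleaved, so the fragments average half the conventional length.

1. React TelA with negatively supercoiled plasmid, which favours recombination. Linearize afterwards.
2. Write out the band map. The arms are a = 0.9 and b = 3.1 kb, in equal molar amounts, with the shorter staining more weakly. Secondary products are a + b = 4.0, 2a = 1.8 and 2b = 6.2 kb. The last two indicate joining of like arms.
3. Purify each slow species separately, since residual substrate obscures the 4.0 kb product. The slowest may be multimers with several junctions. They can give more two-arm material, but single arms should still predominate.
4. Digest each with 3 units for 10 minutes at 30 °C as a starting point. Expect single arms even under these mild conditions.
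5. Alongside the digests, run each purified species without nuclease, because ordinary telomere resolution also produces 0.9 and 3.1 kb. Add a digest of unreacted linear plasmid to test for cleavage of the site itself.
6. If those controls are clean, read conversion into arms as consistent with a junction, even if two-arm bands are barely visible.
7. To pursue orientation, try less enzyme and a time course. Only two-arm products carry that information.
8. Treat altered centres as something to test. One asymmetric position makes essentially no difference. With three, the same plasmid may give readable two-arm products or mainly single arms, for unknown reasons. Compare symmetric and asymmetric versions using your mutant and identical digests.

These expectations rest on qualitative gels from a single lab. Symmetry is an unproven explanation and overdigestion has not been ruled out, so do not extend them to other nucleases or ordinary asymmetric junctions.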